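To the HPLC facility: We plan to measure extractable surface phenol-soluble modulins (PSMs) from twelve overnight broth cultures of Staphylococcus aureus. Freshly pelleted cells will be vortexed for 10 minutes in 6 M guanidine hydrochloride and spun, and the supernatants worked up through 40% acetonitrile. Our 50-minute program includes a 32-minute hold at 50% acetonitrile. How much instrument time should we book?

Reply: People usually worry about PSMα1 overlapping δ-toxin, but your long hold takes care of that. Before counting injections, I considered your discarded pellet, since analyte that leaves with solids makes results read low and can require extra recovery runs.

For PSMs, that trouble arises when cells are lysed before CHAPS extraction. Yield falls below that of an intact-cell wash, possibly because escaping proteins or lipids capture the peptides. Your cells go into guanidine undigested, which is the recommended way to recover the surface pool from broth cultures, and that pool is all you intend to report.

Keep the preparation as written. Twelve injections need ten hours, so book that plus your normal standards, blanks and re-equilibration.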